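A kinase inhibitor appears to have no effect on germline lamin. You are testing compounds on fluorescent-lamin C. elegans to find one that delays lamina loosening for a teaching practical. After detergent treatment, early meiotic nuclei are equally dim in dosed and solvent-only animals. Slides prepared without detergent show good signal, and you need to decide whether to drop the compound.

Partial inhibition may leave lamin extractable while blocking its movement inward. Score the detergent-free slides before rejecting the compound. In equatorial confocal sections, calculate (mean rim − background)/(mean interior − background) for each nucleus. Divide each gonad's transition-zone average by its mitotic average, and compare treatments across gonads. Solvent controls should fall below 1, and a shift toward 1 suggests activity that extraction missed. This use is unvalidated for drugs, so check that you can distinguish a known loosening-defective mutant from wild type.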